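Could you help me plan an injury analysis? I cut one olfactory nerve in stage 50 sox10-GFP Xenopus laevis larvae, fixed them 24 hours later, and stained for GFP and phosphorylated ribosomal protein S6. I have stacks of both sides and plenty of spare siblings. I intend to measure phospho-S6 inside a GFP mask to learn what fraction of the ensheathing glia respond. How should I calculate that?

Change the mask first, because it sets your denominator. Even after antibody enhancement, expect sox10-GFP to mark just a few round, mainly superficial cells of unknown identity. Vimentin reveals the fusiform cells wrapping the axon bundles, around 300 per nerve. Labs have had mixed results, so confirm this mismatch in uninjured siblings.

Then repeat the transection. At 24 hours, fix for one hour, cut 300 µm horizontal slices, and incubate in anti-vimentin (1:250) for two nights at 4°C. Include phospho-S6 and nuclear stains.

Crop out the bulb, whose neurons stain regardless of injury. With the phospho-S6 channel hidden, select vimentin-positive bipolar cells at every depth. Set aside flat cells in the outer sleeve, which may be fibroblasts. Using one threshold for both sides, divide the number of selected cells that are phospho-S6-positive by the total selected. Compare cut and intact nerves within each animal, and report the result for putative ensheathing cells.

Phospho-S6 cannot identify glia by itself, since macrophages, putative fibroblasts, and sox10-GFP-positive cells also respond.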